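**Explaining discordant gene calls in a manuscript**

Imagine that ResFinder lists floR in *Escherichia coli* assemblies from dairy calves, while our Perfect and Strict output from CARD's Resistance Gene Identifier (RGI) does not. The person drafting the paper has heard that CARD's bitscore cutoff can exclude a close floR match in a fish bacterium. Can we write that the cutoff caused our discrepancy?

Not yet. In *Flavobacterium psychrophilum*, the 2023–2024 online RGI does class a full-length, 99%-identical floR variant as Loose because it scores about 1% below 750. Without nudging, Perfect and Strict output omits it. For the calf isolates, that is a plausible explanation which a rerun can confirm or exclude.

1. Run a known carrier of your variant, if available, through our settings. This shows whether they can recover it.
2. Rerun the discordant assemblies using `rgi main` with `--include_loose`, keeping the same database. This exposes hits below the cutoff.
3. Try shortlisting at 80% or greater protein identity and 80–120% of reference length, because Loose also contains distant matches.
4. Confirm that the alignment covers most of the reference at the locus ResFinder reports, since a broken gene could also produce disagreement.
5. Compare the bitscore with your release's cutoff. This directly tests the proposed cause.

If an intact, close match scores below the cutoff, state the cause plainly and give both numbers. Otherwise, report the disagreement without that explanation.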